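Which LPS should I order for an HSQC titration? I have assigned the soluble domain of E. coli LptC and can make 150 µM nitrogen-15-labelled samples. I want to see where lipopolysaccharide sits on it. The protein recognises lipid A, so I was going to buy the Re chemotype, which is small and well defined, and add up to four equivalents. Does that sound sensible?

Buy smooth LPS, purified of protein, nucleic acid and capsule. Its O-antigen helps it disperse without having to touch LptC. Rough forms such as Re may leave so little accessible ligand that you see nothing, even with detergent.

Use matched, detergent-free buffer and dose by mass, since chain lengths vary. Begin at 0.1 mg/mL and divide every peak height by its LPS-free value before adding more. If heights hold, work up to about 0.8 mg/mL, or towards 2 mg/mL for weak shifts. Some proteins lose whole domains' signals around 0.2–0.5 mg/mL, probably by sticking to micelles. That identifies only the binding domain.

Calculate √(ΔδH² + (0.14ΔδN)²) and flag anything over twice the standard deviation, which could be just 0.02 ppm. Don't expect a plateau or fit a Kd to total LPS.

This advice rests on one transport system and one laboratory-purified serotype, and the rough-LPS failure is thinly documented. Commercial material may behave differently, so try one sample first and check that the flagged residues form a patch.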